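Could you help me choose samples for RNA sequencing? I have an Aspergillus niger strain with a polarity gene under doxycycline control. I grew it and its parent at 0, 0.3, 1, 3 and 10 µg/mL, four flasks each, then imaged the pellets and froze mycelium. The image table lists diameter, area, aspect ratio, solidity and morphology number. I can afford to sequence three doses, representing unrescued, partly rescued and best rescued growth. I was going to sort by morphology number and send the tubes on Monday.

Choose the tubes from the individual measurements, because that sort could label a partly rescued culture as unrescued and distort every expression contrast that follows.

For roughly elliptical pellets, morphology number is close to (solidity/aspect ratio)^1.5 and carries no information about size. During partial rescue, normal hyphae can reappear on only parts of the surface. The resulting shaggy edge lowers solidity, offsetting the fall in aspect ratio as pellets round up. Your most interesting intermediate samples might score just like the uninduced ones.

Here is what I would do.

First, make a separate dose plot for every column in your table, with one point per flask and the parent beside it. Add the pelleted percentage, which is 100 × pellet area / total fungal area. Set the size boundaries for debris, dispersed growth and pellets by viewing the outlines, and remove mats that pass as pellets.

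Second, calculate each difference from the parent at the same doxycycline level, and compare neighbouring levels. Your intervals should reflect four replicates, however many pellets you imaged.

Third, and most importantly, inspect the edges wherever diameter and aspect ratio approach the parent while solidity moves away. Healthy projecting hyphae support rescue, torn surfaces suggest damage, and misplaced outlines need segmenting again. The patchiness explanation has only narrow, visual support, so let your own pellets decide.

Fourth, rank on the differences in diameter, aspect ratio and pelleted percentage. Keep solidity out, including from any combined distance, unless the images show it tracking recovery. Record ties and conflicts.

Fifth, germinate spores on agar at these doses and see whether young hyphal length and length per branch support the order. This is worth a short shipping delay.

Then sequence the least recovered dose, the most recovered and one distinguishable from both, with their parent controls. If the best pellets remain elongated, say so in the sample descriptions.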